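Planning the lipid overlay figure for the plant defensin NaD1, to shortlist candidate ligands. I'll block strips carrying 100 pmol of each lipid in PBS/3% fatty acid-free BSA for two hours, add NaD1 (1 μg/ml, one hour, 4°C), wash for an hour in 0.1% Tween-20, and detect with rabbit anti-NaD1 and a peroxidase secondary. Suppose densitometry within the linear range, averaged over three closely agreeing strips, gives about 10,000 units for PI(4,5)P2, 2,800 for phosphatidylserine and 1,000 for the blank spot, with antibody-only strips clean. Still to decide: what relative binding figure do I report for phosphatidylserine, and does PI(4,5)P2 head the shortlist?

The first thing to deal with is the blank. Its 1,000 units are membrane background that also sits under each lipid spot, so dividing the raw readings would give 28% and flatter phosphatidylserine. Subtracting it leaves 9,000 units for PI(4,5)P2 and 1,800 for phosphatidylserine. Your clean antibody-only strips and linear densitometry take care of direct antibody binding to lipids and signal saturation.

I would also consider whether equal spotting means equal lipid available after blocking and an hour in Tween, since lipids differ in how well they stay on the membrane. To erase your ranking, though, phosphatidylserine would have to be about five times less available than PI(4,5)P2. That seems unlikely, particularly as the more polar phosphoinositide is, if anything, the one more prone to washing off.

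NaD1 is also cationic, so some of its preference may reflect the greater charge of PI(4,5)P2, displayed here as a dried spot. That limits claims about headgroup specificity or affinity in a bilayer, but attraction to charge is still binding and does not disqualify a candidate.

Report phosphatidylserine as 20% of the PI(4,5)P2 signal, from (2,800 − 1,000)/(10,000 − 1,000), and label it as background-subtracted relative binding in the overlay assay. On these numbers PI(4,5)P2 heads the shortlist, with phosphatidylserine a weaker candidate. The fivefold difference is a signal ratio, so leave any affinity comparison to follow-up work with liposomes.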